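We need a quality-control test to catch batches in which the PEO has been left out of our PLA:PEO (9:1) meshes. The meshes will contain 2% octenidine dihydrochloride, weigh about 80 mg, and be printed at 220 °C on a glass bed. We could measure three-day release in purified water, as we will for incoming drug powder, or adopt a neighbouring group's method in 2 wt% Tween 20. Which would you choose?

Sharing a method between raw material and finished product assumes that the substance is the same at both ends of the line. Where production reduces its solubility, the test fluid can become the bottleneck, and good and faulty products get squeezed into the same low reading.

Octenidine is vulnerable at your nozzle temperature. It can keep its antimicrobial activity but lose much of its water solubility, with loss of HCl a possible explanation. In water, expect meshes with and without PEO both to release under 1%. A limit set around that value would pass the very batches you want to reject. In Tween, expect most of the load from the blend and roughly a tenth from plain PLA, though the evidence is limited and better wetting may contribute.

Choose Tween, and qualify it with heated drug, since incoming powder cannot show whether the medium is adequate. Reproduce your extrusion heating on some powder, follow with five minutes at 220 °C, and measure solubility in the Tween solution at 37 °C. Each mesh carries 1.6 mg, so a threefold margin in 20 mL requires at least 0.24 mg/mL. Increase the volume if it falls short. Read at 280 nm with standards in the same medium and drug-free mesh blanks, and set your acceptance limit from correct and deliberately PEO-free meshes run under those conditions.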